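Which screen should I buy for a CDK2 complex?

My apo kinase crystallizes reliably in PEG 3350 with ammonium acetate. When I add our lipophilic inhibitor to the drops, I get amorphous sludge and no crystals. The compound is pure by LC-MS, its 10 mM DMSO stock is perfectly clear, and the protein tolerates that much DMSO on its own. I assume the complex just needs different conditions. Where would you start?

Start with the stock solvent. A compound that dissolves beautifully in DMSO can precipitate in aqueous PEG/salt badly enough to stop crystallization, and a new screen may repeat that problem. Check for sludge in a drop without kinase.

If it appears, prepare 10 mM inhibitor from solid using 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0. Give each 2 µl drop 0.2 µl. This preserves your dose, with micelles probably keeping it dispersed. Support for the recipe is slim, so test it against DMSO, including inhibitor-free controls.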